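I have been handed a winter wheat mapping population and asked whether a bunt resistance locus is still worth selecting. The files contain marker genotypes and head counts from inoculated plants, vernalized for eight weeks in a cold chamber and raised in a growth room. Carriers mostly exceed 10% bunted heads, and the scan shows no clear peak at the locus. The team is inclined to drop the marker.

I need to know whether this locus protects a crop, and these plants never experienced crop conditions. Extended constant cold followed by indoor growth can raise bunt incidence and obscure a locus that matters outside. Neither the missing peak nor the field cutoff of 10% can settle this. Rescaling will not help, because loci respond differently.

I will ask for the population, parents and checks to be coated with the same spores at about 0.75 g per 100 g and sown outside in autumn, in soil at 5–10 °C. I want two randomized blocks, roughly 140 plants per plot and two seasons. Then I will calculate 100 × bunted heads / total heads, confirm that the susceptible check reaches about 50% or more, and repeat the scan. A partial resistance locus should be judged by how much it lowers field incidence.

If it works there, we keep it, flag it as possibly environment-sensitive and pair it with other resistance. Evidence on which loci behave this way is sparse, so today's entry reads "indoor failure, unconfirmed".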